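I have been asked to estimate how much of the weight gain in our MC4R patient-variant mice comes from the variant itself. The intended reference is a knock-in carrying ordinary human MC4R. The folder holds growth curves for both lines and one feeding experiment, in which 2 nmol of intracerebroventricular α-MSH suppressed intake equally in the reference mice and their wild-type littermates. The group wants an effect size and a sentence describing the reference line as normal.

My estimate will mean something different if the reference is already impaired, and that feeding experiment cannot tell me. At 2 nmol, even the natural agonist can drive a less sensitive receptor to the full response.

I will first request vehicle, 40 pmol and 200 pmol α-MSH, each in 2 µL, in reference mice and littermates. The evidence for those amounts is thin, so a pilot in three- to fivefold steps should place the low dose near the smallest that reliably works in wild types. The fivefold higher dose is my positive control.

We will inject two hours before darkness, normalize five-hour intake to each animal's baseline, and test the genotype-by-dose interaction. A deficit only at the low dose means reduced sensitivity. If every response is maximal, we go lower. I also need the littermates' weights.

I can still subtract reference weights from variant weights. But if the reference is less sensitive, I must report that difference as the variant's effect on an already impaired background, and drop the word "normal."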